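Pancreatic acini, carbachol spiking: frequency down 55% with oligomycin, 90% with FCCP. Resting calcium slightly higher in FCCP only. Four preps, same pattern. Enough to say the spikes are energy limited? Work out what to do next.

Not yet. I can say that spiking depends on mitochondrial function, but "energy limited" needs evidence that ATP falls and that restoring it restores spikes. Oligomycin is my better evidence. FCCP also stops mitochondrial calcium uptake, shifts pH and makes ATP synthase consume ATP, which could explain both its larger effect and the raised baseline.

Next I'll compare vehicle, oligomycin, FCCP and both together at my existing doses, adding oligomycin ten minutes before FCCP. If the combination brings inhibition back towards 55%, FCCP's extra effect was probably ATP consumption. If it stays near 90%, depolarisation or pH is likelier. In parallel acini, I'll measure ATP at matching times and use about 25 nM TMRM to confirm that oligomycin preserves potential. Oligomycin can also suppress oscillations in smooth muscle by raising reactive oxygen species (ROS). That may not hold in acini, so I'll check by measuring ROS and testing vehicle and each drug with the mitochondrial antioxidant MitoTEMPO (10 µM).

The deciding experiment is whole-cell patching under oligomycin, comparing 4 mM with about 0.5 mM MgATP in the pipette, with free magnesium matched and calcium buffering low. I'll need vehicle controls at both levels because dialysis itself changes spiking. Rescue by high ATP would justify the claim.

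If patching isn't practical, I'll lower ATP independently with graded 2-deoxyglucose and see whether frequency follows, checking store content with ionomycin in calcium-free buffer. That would be supportive but correlative, so without an ATP rescue I'll write that "inhibiting mitochondrial ATP synthase reduces carbachol-evoked spike frequency".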